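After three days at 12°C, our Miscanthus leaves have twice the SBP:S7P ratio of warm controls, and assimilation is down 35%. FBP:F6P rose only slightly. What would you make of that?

My best bet is that SBPase has become a tighter constraint in the cold. Its substrate has risen relative to its product, while the small FBP:F6P shift argues against a general failure to activate both bisphosphatases. However, the ratio alone doesn't show that SBPase caused the 35% drop. In chilled Miscanthus, PPDK and Rubisco are also strong candidates.

I'd work through it in this order:

1. Look at the absolute pools. Higher SBP with lower RuBP supports restricted regeneration at SBPase. If SBP is steady and S7P has halved, reduced carbon supply or faster S7P consumption is just as plausible. Whole-leaf FBP and F6P include cytosolic and mesophyll pools, which can hide a change in bundle sheath chloroplasts.

2. Check that the SBP is in the cycle. In maize, much of the signal can be an inactive pool or a lookalike compound, which standards won't reveal. Miscanthus is closely related but may differ. Feed chilled and control leaves 13CO2 for an hour under their growth conditions. If S7P labels well but much SBP stays unlabelled, recalculate the ratio from the labelled pools at plateau and report both versions.

3. Assay SBPase immediately after rapid extraction and again after full activation with DTT. A lower initial-to-total ratio points to redox regulation, whereas lower total activity suggests less enzyme, which you can check by immunoblot. Assay at both 12°C and 25°C, since an unchanged enzyme may simply be too slow in the cold.

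4. Run A/Ci curves and measure dark-adapted Fv/Fm. Lower operating Ci suggests stomatal restriction, a shallower initial slope suggests reduced PEP carboxylation, and depressed Fv/Fm indicates photoinhibition or sustained quenching. A lower plateau fits SBPase, PPDK or Rubisco, so you would need their activities to separate them.

5. Rewarm some chilled plants for an hour and briefly cool some controls. If the ratio and assimilation both follow leaf temperature, the effect is mostly kinetic or regulatory. Persistence suggests acclimation or damage.

For the next harvest, freeze-clamp leaves in the light at their treatment temperature and at the same time of day, because active SBP turns over within seconds and brief shading distorts it. For now, I'd report the result as consistent with a restriction at SBPase, with the ratio not yet validated by labelling.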